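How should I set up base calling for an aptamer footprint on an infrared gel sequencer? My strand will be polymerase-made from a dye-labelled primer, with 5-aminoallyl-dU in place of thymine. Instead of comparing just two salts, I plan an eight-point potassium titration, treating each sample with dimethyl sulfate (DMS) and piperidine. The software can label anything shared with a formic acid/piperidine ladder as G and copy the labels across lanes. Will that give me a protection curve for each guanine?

Turn off that automatic rule. In enzymatically made aptamer DNA, aminoallyl-dU residues are cleaved by both formic acid/piperidine and DMS/piperidine. They give shared bands where thymine would give gaps, whichever scanner detects the fragments. Your software would call them G, shift the later numbering and copy the mistake through the whole titration.

Enter the known sequence with every modified position flagged, and make your ladder from the same modified strand. Assign the ladder to A, G and aminoallyl-dU, then the DMS lanes to G and aminoallyl-dU. Not every modified site is guaranteed to show, so let the alignment allow a band there without demanding one.

You can check the identities by treating your strand and its thymine counterpart with DMS/piperidine in lithium buffer and loading them next to each other. Look for extra bands at the substitutions by pattern, because the modification can change migration.

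Keep the aminoallyl-dU bands in a separate column, copy the corrected labels across the eight lanes, and plot protection curves just for the guanines.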